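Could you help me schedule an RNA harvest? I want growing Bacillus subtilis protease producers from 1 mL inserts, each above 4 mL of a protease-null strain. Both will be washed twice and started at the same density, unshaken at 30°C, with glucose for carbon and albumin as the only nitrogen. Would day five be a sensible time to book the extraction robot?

Nitrogen carried over from the precultures shouldn't distort your timing, given the two washes. I'm more concerned that a small population will be digesting food for a much larger one. Cells that contribute no enzyme still absorb its products, which probably deprives the contributors of the means to grow.

Your volumes make the null strain four fifths of the connected population. At that share, both Bacillus strains can fail to grow measurably, despite the membrane. Day five might give you RNA from starving or sporulating cells, which you would interpret as growth on protein.

Hold the booking until you have run a pilot, since results vary between labs and mixtures of some organisms merely grow late. Keep your layout, thin the outer inoculum to give 20% and 50% null cells alongside the planned 80%, and try two albumin concentrations. Include producers above cell-free medium to separate suppression from dilution. Allow nine days at first, follow every curve to its plateau, and book the robot for the rising phase of a mixture that grows.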